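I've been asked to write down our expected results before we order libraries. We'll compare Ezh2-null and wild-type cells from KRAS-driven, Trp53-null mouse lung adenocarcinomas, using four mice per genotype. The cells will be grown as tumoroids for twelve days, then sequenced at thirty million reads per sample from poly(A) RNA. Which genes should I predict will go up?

My reflex is to list the famous targets, but that would mean taking a response seen in one kind of culture and forecasting it in a different kind. When an enzyme that maintains silencing disappears, its mark needn't vanish everywhere. Which sites hold on can vary with the state of the cell, so identical mutations can give different lists.

For me the famous targets are the Hox clusters, and the evidence that they rise in this model comes from monolayers. Reasoning alone wouldn't tell me what tumoroids do, but it is known: Hox stays off, as it does in tumors. Many signatures enriched in null monolayers are even depleted in null tumoroids. With the monolayer forecast in hand, we'd mistake a sound experiment for a failed deletion.

Retained H3K27me3 is the probable reason. Null tumoroids keep roughly an eighth as many peaks, mostly at promoters, including Hox, Sox and Nkx. Slower division might let EZH1 maintain them, though that's unproven.

So I'll predict silent Hox clusters in both genotypes, and increases in lung-lineage genes that lose the mark, with Foxp2 as my named example. I'll specify that the knockout is judged by EZH2 protein and global H3K27me3. I'll also ask for the unfiltered count table, so that Hox genes with next to no reads get recorded as unexpressed and nobody interprets their ratios.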